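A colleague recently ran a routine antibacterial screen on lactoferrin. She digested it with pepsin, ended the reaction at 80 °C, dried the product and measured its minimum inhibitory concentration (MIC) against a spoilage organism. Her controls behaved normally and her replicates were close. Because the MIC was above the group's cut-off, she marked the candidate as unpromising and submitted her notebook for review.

Retest the candidate with an unheated digest before rejecting it. At the end of digestion, she should add 1 M NaOH gradually, with stirring, until the pH remains at 8.0. That inactivates pepsin, and the whole hydrolysate can then be freeze-dried and assayed.

Her heating step could have raised the MIC by a factor of around twenty, easily enough to fail a useful preparation. Her replicates all shared that step, so their agreement says nothing about it. Nor can she rely on the known heat stability of lactoferricin. That peptide may be scarce in a crude digest, where larger fragments or cooperating peptides may be doing the work.

Support for the size of this loss is slim, so she should measure it by stopping half of each new digest each way and matching the final pH and salt. A heated MIC at least four times the unheated one, across independent digests, would implicate heating. She should include intact lactoferrin and a salt-matched enzyme blank, then apply the cut-off to the measured unheated value.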